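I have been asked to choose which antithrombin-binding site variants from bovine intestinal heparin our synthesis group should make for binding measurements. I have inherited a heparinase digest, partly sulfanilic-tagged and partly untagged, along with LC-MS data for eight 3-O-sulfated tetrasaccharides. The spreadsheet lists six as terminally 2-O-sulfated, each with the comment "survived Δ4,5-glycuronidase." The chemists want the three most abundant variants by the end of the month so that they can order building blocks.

Ranking the peaks is easy, but the chemists need each sulfate in the right place, and those six labels rest on resistance alone. A 2-O-sulfate does block glycuronidase. However, 3-O-sulfated tetrasaccharides with a free 2-OH also resist, perhaps more often than not. The enzyme prefers a 6-O-sulfated neighboring glucosamine, and bovine intestinal heparin is low in 6-O-sulfation. I could commission the wrong isomers, so I will treat all six as unassigned and test the position directly.

1. I will keep the untagged material aside and dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0.

2. I will incubate it with 20 milliunits of Δ4,5 2-O-sulfatase alone for 24 hours at room temperature, alongside an untreated aliquot and, if available, a known 2-O-sulfated tetrasaccharide.

3. Following the tag at 265 nm by LC-MS, I will look for depleted peaks and products 79.96 Da lighter. After correction for ion-pairing adducts, m/z should fall by 79.96 divided by the charge. Retention must change too, or I could be seeing in-source loss. Unchanged peaks probably have a free 2-OH.

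4. Products may land on existing peaks, so I will match losses to gains, preferably across fractions with different isomer proportions. Partial conversion could mean coeluting isomers, which would also alter my ranking.

5. I will record diode-array spectra of the untagged compounds and known compounds of both types under identical conditions. Terminal 2-O-sulfation shifts the maximum near 232 nm about 2 nm shorter.

6. I will accept assignments where sulfatase and spectra agree and leave the rest tentative. The two earlier cleavages support a free 2-OH, but I won't demand cleavage after desulfation, since those products may also resist.

This settles only the terminal 2-position. Many reference assignments were themselves inferred without NMR, so I want standards or NMR for my three candidates before anyone orders materials.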